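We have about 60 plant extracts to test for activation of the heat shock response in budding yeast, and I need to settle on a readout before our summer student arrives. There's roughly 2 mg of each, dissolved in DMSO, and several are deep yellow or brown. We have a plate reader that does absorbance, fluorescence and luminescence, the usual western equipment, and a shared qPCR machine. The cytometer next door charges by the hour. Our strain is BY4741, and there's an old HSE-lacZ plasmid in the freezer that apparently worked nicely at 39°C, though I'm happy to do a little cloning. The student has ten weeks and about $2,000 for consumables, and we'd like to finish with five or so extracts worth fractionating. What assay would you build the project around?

I'd build it around an HSE-driven, destabilized NanoLuc reporter in 96-well plates, then follow up hits by qPCR. Luminescence avoids the pigment background that troubles ONPG and GFP, and NanoLuc tolerates heat better than firefly luciferase. Request the Andréasson lab's published yeast reporter now, or clone your own, along with a constitutive version to reveal quenching, toxicity and luciferase effects. Use a pdr5 deletion strain if you can, since yeast pumps out many natural products.

Also tag native BTN2 with NanoLuc and keep hits from either reporter. Even when both respond to heat, a synthetic HSE can miss glucose starvation and Btn2 can miss peroxide, so either might miss an extract. Evidence for this is mixed, so check it with your controls.

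- In weeks 1 and 2, establish controls using DMSO, 39°C for 30 to 60 minutes, and about 10 mM azetidine-2-carboxylic acid. Aim for a Z′ above 0.5. Also try both reporters with 3 mM peroxide and, separately, 0.05% glucose.
- In weeks 3 to 5, screen 100 µL log-phase cultures at 25°C with 20, 60 and 200 µg/mL extract, keeping DMSO constant at 1% or less. Sample into white plates at one and three hours, and compare with the constitutive strain. Duplicates of all three strains on two days use about 0.35 mg per extract.
- In weeks 6 and 7, run dose responses on the best dozen, measuring growth against extract-only blanks.
- In weeks 8 and 9, measure SSA4, HSP82 and BTN2 against ALG9 and TAF10 after about 20 and 60 minutes. If these stay flat, keep an HSE reporter hit provided mutating the HSE abolishes its response. Add HSP12 to flag general stress, and keep week 10 spare.

Allow roughly $700 for substrate, $800 for RNA work and $500 for cloning and plastics. Favor extracts giving reproducible, dose-dependent induction while cells still grow.

If the reporter isn't ready in time, retest your lacZ plasmid and use a chemiluminescent substrate, washing the cells before lysis to remove pigment. If that fails too, 60 extracts is few enough for single-dose qPCR.

Before choosing your five, retest them after a small polyamide cleanup, because lost activity suggests tannins or other polyphenols, which often disappoint in fractionation. Also check now that you can get more material, as fractionation usually takes at least tens of milligrams.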